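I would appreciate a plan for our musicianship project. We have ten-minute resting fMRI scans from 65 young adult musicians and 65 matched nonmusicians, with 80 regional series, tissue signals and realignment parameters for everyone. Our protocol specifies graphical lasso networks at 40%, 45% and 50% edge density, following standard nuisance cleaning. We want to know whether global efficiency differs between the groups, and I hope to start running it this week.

A rushed analysis can report a difference in head movement as a difference in brain organisation. With graphical lasso, that risk is prominent at about 5–25% density. In that band, appending the global signal as a node leaves the motion relationships as they were, and regressing it out ahead of fitting is what reduces them.

Your sparsest graph has 40% density, well into the range where graphical lasso alone shows few motion effects. Follow your protocol as written. You have no need to introduce global regression, which can distort group comparisons, or an extra node.

1. Perform the planned cleaning. From each regional series, regress drift, white matter and cerebrospinal fluid signals, the six realignment parameters, their values one frame earlier, and the squares of those twelve terms.
2. Fit graphical lasso to the cleaned series, scaling the inputs the same way for everyone.
3. Adjust each person's penalty to hit the specified densities. Eighty regions allow 3,160 edges, so aim for 1,264, 1,422 and 1,580. Confirm that the fits converge and come close to these counts.
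4. Calculate global efficiency for each graph as the average inverse shortest path length over all pairs of regions.
5. Calculate each person's mean framewise displacement and mean connectivity, which is the average correlation across all regional pairs.
6. At each density, fit efficiency ~ group + mean displacement + mean connectivity. Give the group coefficient and its confidence interval, allowing for the three related tests. Show the unadjusted difference too, since covariates that track musicianship can absorb a real effect.
7. Include the correlation between efficiency and displacement in your normal quality report. The density boundary is approximate and rests on limited evidence in young adults, so this documents how it holds in your sample.

Revisit the preprocessing if you later extend the analysis down to about 25% density or less.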